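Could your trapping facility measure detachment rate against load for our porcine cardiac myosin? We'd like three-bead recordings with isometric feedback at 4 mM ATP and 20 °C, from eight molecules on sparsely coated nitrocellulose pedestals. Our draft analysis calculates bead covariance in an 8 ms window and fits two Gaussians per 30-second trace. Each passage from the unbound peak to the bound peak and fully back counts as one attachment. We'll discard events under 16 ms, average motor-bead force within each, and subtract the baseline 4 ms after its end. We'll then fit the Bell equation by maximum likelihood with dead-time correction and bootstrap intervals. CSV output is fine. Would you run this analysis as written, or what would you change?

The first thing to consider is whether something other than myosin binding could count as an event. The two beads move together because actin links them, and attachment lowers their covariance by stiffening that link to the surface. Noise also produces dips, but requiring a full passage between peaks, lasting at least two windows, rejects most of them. What if the opposite happened, and covariance reached the unbound peak with myosin still attached? One attachment would become two shorter ones, and the first could have its baseline read under load. Rates would come out too high and some forces too low, and neither the cutoff nor dead-time correction would undo that. The motor bead offers an independent test, since its force should return to baseline after a true release.

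Whether such rises occur cannot be predicted from your settings. There is experimental evidence, though not much, that under isometric feedback they do, typically lasting under about 5 ms, and their cause is unsettled. Laying detected events over the force trace would reveal them as gaps through which load persists.

I would add one step, because covariance alone risks splitting attachments. Merge neighbouring events whenever the gap is under 16 ms and motor-bead force does not return to baseline. Only then discard short events, measure forces, fit and export the CSV. Inspect the merges on the force trace, especially near zero load, where force says little about release.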